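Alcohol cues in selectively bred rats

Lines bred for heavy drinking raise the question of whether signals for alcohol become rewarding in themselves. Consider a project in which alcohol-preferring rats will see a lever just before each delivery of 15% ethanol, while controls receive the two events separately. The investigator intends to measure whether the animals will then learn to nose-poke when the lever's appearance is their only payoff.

The customary approach is to trust the first session, because extinction has had the least time to act. That session can, however, miss a real effect. In non-deprived male Long-Evans rats, preference for the hole that earns an ethanol cue emerges only in some later tests, and only among sign-trackers, which engage the lever during training. Brief prior exposure to the holes does not ensure an earlier result. Outcomes differ across laboratories, and food cues often need just one session, so the following is a starting design for a selected line.

Identify sign-trackers from training records. Put the lever where the fluid port was, with a hole on either side. Test both groups without ethanol on four successive days. Each of the first three active pokes earns 2.5 seconds of lever, after which a variable-ratio 2 schedule applies. Inactive pokes earn nothing. Allow 30 minutes from the first active poke, or stop at 60 minutes without one.

To check the line's timing, plot active minus inactive pokes by session and group, with confidence intervals, separating out sign-trackers. Draw conclusions after day four, from planned comparisons corrected for multiplicity.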